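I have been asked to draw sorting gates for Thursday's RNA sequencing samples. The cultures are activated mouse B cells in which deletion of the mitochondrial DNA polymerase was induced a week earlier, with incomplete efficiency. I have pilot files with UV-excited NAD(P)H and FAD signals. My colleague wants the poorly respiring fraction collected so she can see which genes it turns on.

My instinct is to collect cells with low FAD/(NAD(P)H+FAD), but that logic comes from acute inhibition. Lasting defects can hold NAD(P)H near resting levels and raise the ratio, so I might sequence the healthiest cells.

Before gating, I'll equilibrate resting and activated cells, deleted and control, for 45–60 minutes with and without glucose. Then I'll give these and pilot-sorted fractions oligomycin, titrated around 10 µM, and read to plateau. I want the activated fraction whose NAD(P)H barely rises. Reports of this reversal are mixed, so I'll check that fraction's oxygen consumption too.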